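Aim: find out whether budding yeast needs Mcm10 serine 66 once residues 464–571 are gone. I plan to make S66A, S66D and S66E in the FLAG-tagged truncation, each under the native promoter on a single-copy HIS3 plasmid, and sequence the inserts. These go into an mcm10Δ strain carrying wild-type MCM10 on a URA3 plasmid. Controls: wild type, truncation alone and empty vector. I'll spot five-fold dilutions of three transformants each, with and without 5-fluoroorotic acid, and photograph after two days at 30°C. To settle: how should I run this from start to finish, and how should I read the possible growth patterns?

Run it as the plasmid shuffle planned, and judge each mutant against the truncation alone. Transform the sequenced plasmids, select on medium lacking histidine and uracil, then grow three transformants each overnight without histidine but with uracil, allowing loss of the URA3 plasmid. Adjust to an OD600 of about 0.5 and spot five-fold dilutions on histidine-free plates containing uracil, with and without 1 g/L 5-FOA. Photograph at two days, and again later if colonies are small.

Without 5-FOA, all strains should grow, because wild-type MCM10 remains. With it, only cells that have lost that plasmid survive, so wild type should grow and empty vector should not. The truncation must grow to provide a baseline.

If S66A grows like the truncation, serine 66 is dispensable under these conditions. If S66A fails but S66D or S66E grows, negative charge matters, consistent with phosphorylation but not proving it. If all three fail, the serine itself or an unmimicked phosphate may be needed. If only the acidic substitutions fail, permanent charge is probably harmful. For failing alleles, a FLAG blot before shuffling distinguishes lost function from lost protein.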